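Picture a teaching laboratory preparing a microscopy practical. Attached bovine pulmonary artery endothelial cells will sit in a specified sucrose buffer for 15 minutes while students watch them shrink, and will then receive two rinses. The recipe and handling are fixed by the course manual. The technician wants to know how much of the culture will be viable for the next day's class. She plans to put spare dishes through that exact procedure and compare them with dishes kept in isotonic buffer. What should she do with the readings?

You might recognize these cells. When they are attached, a quarter of an hour in hypertonic sucrose leaves fewer of them viable than NaCl does at the same calculated osmolality. That matters when somebody uses one solute to decide how much shrinkage cells can bear in general. Because results differ from lab to lab, that person should compare both solutes in their own cultures at matched, measured osmolality.

But listen to what our technician wants. She needs survival after one fixed recipe and one fixed set of rinses, and she is testing precisely those. Whatever causes cells to be lost in her spare dishes will also operate in the practical, so it belongs in her answer. A salt-treated dish would describe something the students will never do.

She should take a viability reading from replicate dishes beforehand and again the next day. She divides each final reading by its initial one, then divides by the average ratio in the isotonic dishes. That gives her the relative yield. She runs the sucrose procedure as planned and uses that yield to decide how many dishes to seed.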